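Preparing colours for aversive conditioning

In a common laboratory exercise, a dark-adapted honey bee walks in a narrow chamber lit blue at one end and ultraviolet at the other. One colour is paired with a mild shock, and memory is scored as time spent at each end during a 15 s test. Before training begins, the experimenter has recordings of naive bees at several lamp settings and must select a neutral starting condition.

Neutrality belongs to a particular readout and duration. For this exercise, compute (tUV − tblue)/(tUV + tblue), where t is time at each end, over exactly 15 s. Fit the index against log intensity ratio and select its zero. Verify with new bees that the confidence interval falls inside limits chosen beforehand.

Stopping there would be a mistake, because occupancy reflects both arrival and retention. Bees tend to remain in ultraviolet, so equalising time usually means weakening it until blue wins the first choice, by roughly two to one. Ultraviolet recovers only later. Shorter tests should consequently favour blue, and longer ones ultraviolet. A rapid approach to ultraviolet presented alone does not predict which light wins in a pair.

Always tabulate first entries separately and graph the proportion of bees at each end every second. Where the curves part and then cross, choose another pair, such as blue and green, or use equally exposed, unshocked controls as the baseline.

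The retention explanation is plausible but unproven, and these proportions may not apply to rewarded, flying bees. Measure them in each apparatus.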